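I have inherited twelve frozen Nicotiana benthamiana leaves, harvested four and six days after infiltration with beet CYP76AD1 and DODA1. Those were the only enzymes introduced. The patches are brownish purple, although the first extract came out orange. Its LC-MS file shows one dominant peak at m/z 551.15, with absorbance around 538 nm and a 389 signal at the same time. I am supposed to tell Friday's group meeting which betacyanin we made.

The pathway stops at betanidin on paper, but 551 means something added a sugar. The coeluting 389 is probably just a fragment, and the orange color could come from betaxanthins.

I am tempted to say betanin, yet nothing we introduced directs glucose to position 5. In this host I should expect mainly gomphrenin I, probably made by a native glucosyltransferase that prefers position 6. Its mass and absorbance would fit this file just as well.

So I need retention times for both authentic compounds. I will get betanin and gomphrenin I, isolating the latter from Gomphrena globosa flowers if necessary. Once they separate on our C18 column, I will run extracts from both harvests alongside them and spike each standard into a separate portion. I am looking for the addition that raises the main peak without producing a second one.

The case for gomphrenin I is not firmly established. If the standards have not arrived by Friday, my slide will say that we have a betanidin glucoside, probably gomphrenin I, awaiting confirmation.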